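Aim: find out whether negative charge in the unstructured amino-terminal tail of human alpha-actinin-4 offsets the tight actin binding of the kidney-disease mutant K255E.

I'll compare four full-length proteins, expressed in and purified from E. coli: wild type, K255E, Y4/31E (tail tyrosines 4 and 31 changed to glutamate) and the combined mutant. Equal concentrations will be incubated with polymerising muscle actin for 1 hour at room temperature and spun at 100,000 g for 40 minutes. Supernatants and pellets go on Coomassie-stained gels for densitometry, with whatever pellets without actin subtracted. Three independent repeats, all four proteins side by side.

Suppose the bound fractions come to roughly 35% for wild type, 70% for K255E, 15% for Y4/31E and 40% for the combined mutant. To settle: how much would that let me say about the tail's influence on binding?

The glutamates lower binding in both backgrounds, from 35% to 15% and from 70% to 40%. As bound-to-free ratios, those are drops of about 3-fold and 3.5-fold, which roughly reflect affinity if actin is in excess.

Could poor folding in E. coli produce this? Aggregates are already covered by the no-actin subtraction, so roughly half of each tail-mutant preparation would have to be soluble yet inactive. That is unlikely for two substitutions in a segment with no fold to disrupt. K255E also still raises the bound-to-free ratio about fourfold with the altered tail, as expected of a working binding domain.

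Provided the repeats agree, I can say that the negatively charged substitutions weaken actin binding and offset K255E, bringing it back to about the wild-type level under these conditions. Because the proportional effect is similar in both backgrounds, the tail acts as a general brake on binding, largely independently of the disease mutation.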